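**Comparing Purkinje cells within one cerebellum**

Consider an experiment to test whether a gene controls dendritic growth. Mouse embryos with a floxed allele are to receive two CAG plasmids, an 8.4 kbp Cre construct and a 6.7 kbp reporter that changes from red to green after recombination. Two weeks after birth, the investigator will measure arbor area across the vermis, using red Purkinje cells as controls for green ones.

A pooled comparison of red and green cells would confuse the gene's effect with location. When a small switchable reporter is electroporated with a larger Cre plasmid, unswitched Purkinje cells concentrate in the posterior vermis, while switched cells dominate anteriorly. Any regional difference in arbor shape then looks like a phenotype.

A shared promoter does not ensure that plasmids of different lengths label the same neurons. In mouse cortex, even an equimolar mix separates, with the smaller plasmid also labeling deeper cells. Matching sizes largely prevents such segregation, so mismatches are best reserved for deliberately staggered labeling.

Keep the DNA on ice and inspect it uncut on a gel. Titrate each Cre stock, since excess Cre removes the unswitched color. Inject the fourth ventricle at E11.5, with two negative electrodes at the sides and the positive over the cerebellar target. Deliver six 50 ms pulses at 24 V, 1 s apart.

For this experiment, rebuild the reporter at 8.4 kbp before surgery, then compare red and green arbors within each brain at P14.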